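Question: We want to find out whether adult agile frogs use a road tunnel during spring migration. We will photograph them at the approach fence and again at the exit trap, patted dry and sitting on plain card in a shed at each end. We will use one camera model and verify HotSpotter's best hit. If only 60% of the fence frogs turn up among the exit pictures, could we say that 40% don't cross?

Best answer: Your evidence for not crossing would be the absence of a match between pictures made in two places. Anything bumpy and shiny acquires a different set of dark and bright spots when its angle to the light changes, and software treats these as markings. Each shed will shade a frog's skin differently, and each sitting will cover different bits of leg. Frogs that cross unrecognised will join your 40%, making the tunnel look worse than it is.

At both ends, photograph the animals underwater in one held pose. The water takes away most gloss and relief shadow, but you need the hold too, since swimming legs never settle in the same place. After a rinse, a partner briefly submerges the frog by its ankles in a plain tub of shallow, clean water, drawing the legs gently back without twisting. Shoot square on, shaded, with the flash off. Measure how often verified recaptures are missed in your own setup, and allow for that in the crossing estimate.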